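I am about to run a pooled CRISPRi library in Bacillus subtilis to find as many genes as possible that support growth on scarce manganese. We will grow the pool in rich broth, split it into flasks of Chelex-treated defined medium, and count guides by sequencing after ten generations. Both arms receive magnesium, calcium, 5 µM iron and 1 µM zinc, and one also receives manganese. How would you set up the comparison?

The 5 µM iron in both arms stands out. Even 1 µM can rescue a strain that handles manganese scarcity badly. Its guides would then persist in both flasks, and deeper sequencing could not recover the hit.

Preculture the pool in treated medium with only 1 mM MgCl₂ and 100 µM CaCl₂ restored. Split it into that base, base with 1 µM manganese, base with 1 µM iron, base with 1 µM zinc, and base with all three. Check first that growth is measurable, ideally including a known sensitive strain, and supplement only as much as preserves its defect.

In each arm, normalize every guide's change in abundance to nontargeting controls. Select genes whose guides drop in the base and recover with manganese, even if iron also restores them. Masking is documented for just one gene in another species, so your iron arm will show whether it applies.

Because several metals are missing, confirm specificity individually. Test whether each knockdown's defect worsens without manganese importers, relative to the importer-deficient parent.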